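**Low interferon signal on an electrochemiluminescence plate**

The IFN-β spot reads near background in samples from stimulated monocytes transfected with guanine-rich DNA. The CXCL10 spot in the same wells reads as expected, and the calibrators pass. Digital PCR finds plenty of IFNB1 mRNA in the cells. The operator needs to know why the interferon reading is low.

The usual response is to trust CXCL10 as a cell-health control and replace the interferon reagents. However, CXCL10 can escape a translational shutdown that stops interferon production, so the low reading may be correct.

Check viability and run sucrose gradients on treated and control-oligonucleotide lysates. Loss of polysomes signals global shutdown. Add equal foreign RNA to each fraction, extract, and quantify both messages. IFNB1 moving into lighter fractions while CXCL10 moves into heavier ones indicates escape. If translation is intact, examine secretion, stability and assay interference.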